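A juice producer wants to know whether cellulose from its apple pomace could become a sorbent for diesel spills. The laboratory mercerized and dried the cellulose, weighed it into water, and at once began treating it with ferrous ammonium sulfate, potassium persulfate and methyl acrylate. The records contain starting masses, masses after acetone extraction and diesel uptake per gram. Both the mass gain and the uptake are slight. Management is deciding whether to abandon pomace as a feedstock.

Remake the material after stirring each 0.5 g of fiber in 100 mL of room-temperature water for 24 hours. The reason follows from how the uptake arises.

Diesel uptake depends on attached polymer, measured as G = 100 × (extracted dry mass − starting dry mass) / starting dry mass. That added mass equals the number of attached chains times their average mass. Chains start only at sites the reagents can reach, and drying probably hides most sites by closing pores. G can therefore be near zero even for a good feedstock, and removing oxygen would expose no more sites. Because lightly grafted fiber may hold almost no diesel, the present records cannot condemn pomace.

React the fiber in its soak water, under a condenser in a hood. Allow 10–15 minutes at 40 °C with equimolar iron and persulfate, initially a few millimolar. Slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours. Wash, Soxhlet-extract with acetone for 72 hours, and dry.

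The benefit for pomace needs confirming, so replicate soaked and unsoaked portions and extend soaking until G plateaus. Aim for roughly 90%, then measure diesel uptake and decide.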